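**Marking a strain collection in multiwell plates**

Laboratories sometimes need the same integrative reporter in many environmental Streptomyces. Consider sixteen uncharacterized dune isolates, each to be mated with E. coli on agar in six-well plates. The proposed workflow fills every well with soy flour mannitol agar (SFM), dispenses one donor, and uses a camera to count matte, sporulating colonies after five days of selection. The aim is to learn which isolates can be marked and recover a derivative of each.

A screen on one agar measures success on that agar only. Some recipients may grow normally on SFM yet produce exconjugants only on another medium. Wells are therefore better spent on a second agar than on further replicates. The effect has no established mechanism and its generality is uncertain, so each isolate needs its own comparison.

First, prepare casein starch agar from 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter (pH 7). Assess week-old cultures on this medium, SFM and ISP4 at 30, 35 and 40 °C, and collect spores wherever they are most abundant.

Assign every isolate both SFM and casein starch wells, plus any medium that improved sporulation, with 10 mM MgCl₂ throughout. Cross each medium with ET12567/pUZ8002, S17-1 and a plasmid-free negative control. Although S17-1 methylates its DNA, it can raise recovery tenfold or more in recipients that accept it.

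Heat the spores (50 °C, ten minutes) and pregerminate them in broth (37 °C, two hours). A full plate takes either 10⁷ or 10⁸ spores with 10⁷–10⁸ washed donors; test both doses, scaled to well area. Following 14–20 hours at 30 °C, overlay with nalidixic acid and the selective antibiotic at levels checked for each isolate.

Continue imaging through at least day ten, and inspect wells by eye. Magnesium and calcium can make exconjugants temporarily glossy and sporeless, so software seeking matte colonies will miss them. Subculture these under selection without either supplement.

Report colony number and frequency (exconjugants divided by recipient colony-forming units), favoring number when the goal is strain recovery. Retry poor performers as homogenized young mycelium, omitting heat and using 60 mM CaCl₂. Accept a derivative once both junctions amplify, the vacant attachment site does not, and its reporter signal exceeds that of its parent.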